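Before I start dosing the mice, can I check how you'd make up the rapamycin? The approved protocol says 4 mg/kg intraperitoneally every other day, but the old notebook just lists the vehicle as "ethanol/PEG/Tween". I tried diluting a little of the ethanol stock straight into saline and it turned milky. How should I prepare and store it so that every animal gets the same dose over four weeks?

The milkiness is precipitated rapamycin, so discard that test. It is barely soluble in water and needs to meet the PEG and Tween first. A widely used vehicle is 5% PEG 400 and 5% Tween 80 with a little ethanol. Your notebook probably means this, but check that it matches the approved protocol.

For a 1 mg/mL dosing solution, I would do the following:

- Dissolve rapamycin at 50 mg/mL in absolute ethanol. Store single-use aliquots at −80 °C in tightly sealed screw-cap tubes, protected from light.
- Prepare 10% PEG 400 and 10% Tween 80 separately in sterile water. Weighing them is easier than pipetting such viscous liquids.
- On each dosing day, warm an aliquot before opening and check that it is fully dissolved. Mix 4.9 mL of each solution together, then add 200 µL of stock while vortexing. This gives 10 mL containing 2% ethanol, which you can scale to your cohort.
- Pass it through a 0.22 µm low-binding filter and use it that day. It must be clear beforehand, because filtering a cloudy solution removes drug.

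Inject 4 µL per gram, or 100 µL for a 25 g mouse. If your existing stock is more dilute, recalculate the ethanol: a 20 mg/mL stock gives 5% at the same final drug concentration. Controls should receive identical vehicle, including ethanol.

Make enough stock from one lot for the whole study. Fourteen doses need 1.4 mg per 25 g mouse, and I would allow about 50% extra for filter and syringe losses. Weigh the mice at least twice weekly to adjust volumes, dose at the same time of day and alternate injection sides.

Try a small batch before day one and check that it stays clear for a few hours. If it clouds, remake it at 0.5 mg/mL and give 8 µL per gram, provided your approved volume allows it.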